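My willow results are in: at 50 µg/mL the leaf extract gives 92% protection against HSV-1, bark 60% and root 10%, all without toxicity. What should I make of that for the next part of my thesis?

The leaf extract is your lead, so I'd provisionally build the next chapter around it, keep bark as a comparison and set root aside. One concentration gives you a ranking, but you need curves to say how much more potent the leaves are.

- Run leaf and bark in eight twofold dilutions from 100 µg/mL, in three independent experiments with acyclovir as a control. Take matched uninfected cells to higher doses to get a CC50. A selectivity index (CC50/EC50) above 10 is worth pursuing.
- Confirm by plaque or virus yield reduction, since plant phenolics can distort viability dyes.
- Compare treating the virus alone, pretreating the cells and adding extract after entry, to see which stage is affected.
- Remove tannins from a portion with polyamide or PVPP and retest. Willow is rich in them, and they commonly block HSV attachment.
- Quantify pheophorbide a by HPLC at 650 nm. Traces of this chlorophyll breakdown product can inactivate enveloped viruses and could explain the leaves' lead. That doesn't hold in every assay, so run the pure compound's curve in yours. Favour the extract that most exceeds the protection its pigment content predicts, at doses where that prediction is well below 100%.

If activity exceeds that prediction and survives tannin removal, partition the extract between water and hexane, ethyl acetate and butanol in turn, then follow the fraction with activity the pigment can't explain. If it disappears with the tannins, characterising the polyphenols and their effect on entry still makes a sound chapter, bearing in mind that both adsorbents also retain some flavonoids.

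Collect plenty of leaves while you can, ideally keeping several trees separate, and deposit a voucher specimen, because willows hybridise freely and their chemistry changes with season.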